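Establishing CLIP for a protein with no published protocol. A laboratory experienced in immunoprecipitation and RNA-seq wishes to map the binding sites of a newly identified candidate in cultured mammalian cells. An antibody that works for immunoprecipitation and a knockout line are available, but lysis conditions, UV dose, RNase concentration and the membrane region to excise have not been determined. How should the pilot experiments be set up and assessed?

Start with standard iCLIP conditions and titrate RNase first. Crosslink at 254 nm and 150 mJ/cm², lyse in buffer containing 1% NP-40, 0.5% deoxycholate, 0.1% SDS and protease inhibitors, and confirm that the immunoprecipitation survives 1 M salt washes.

Digest lysate (1 mg/ml) with RNase I at roughly 1, 4, 20 and 200 U/ml for three minutes at 37 degrees, including knockout and no-UV controls. Label the RNA, run a Bis-Tris gel and transfer to nitrocellulose.

Success is a sharp band near the protein's size at high RNase, smearing upward with less, and absent from controls. If signal is weak, try 400 mJ/cm², though bound RNA may simply label poorly. If extra bands appear, probe the same membrane with your antibody, since they may be minor forms of your protein, and use denaturing lysis to test for partners or cleavage in the lysate.

Choose the dose giving fragments of about 30 to 200 nucleotides, excise 15 to 75 kDa above the protein, and sequence duplicates alongside knockout and size-matched input.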